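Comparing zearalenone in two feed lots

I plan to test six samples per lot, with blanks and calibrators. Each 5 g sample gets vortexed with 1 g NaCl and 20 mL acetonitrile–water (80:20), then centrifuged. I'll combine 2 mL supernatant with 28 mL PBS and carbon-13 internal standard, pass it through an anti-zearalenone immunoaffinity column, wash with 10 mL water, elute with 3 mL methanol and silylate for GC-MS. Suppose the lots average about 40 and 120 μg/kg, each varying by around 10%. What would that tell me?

Let's start with what the column needs. Its antibodies work in mostly aqueous, near-neutral solution with spare binding sites, so we should ask whether our acetonitrile could let zearalenone slip through. Diluting 2 mL of 80% into 30 mL gives about 5%, or slightly more if the salt splits off an acetonitrile-rich layer. These columns generally tolerate that. We also add the labelled standard before the column, so partial capture or silylation losses affect both forms alike and cancel.

Next, does feed behave like the cereals such methods were built around? It is usually largely cereal, and we load only about 0.5 g of it, carrying roughly 20 or 60 ng, well below typical column capacity. Our standard cannot correct extraction, because it goes in afterwards. But aqueous acetonitrile extracts zearalenone well, and to invent this gap we would need one lot to extract three times better than the other. That is implausible for comparable ground feeds.

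So we can conclude that the second lot contains about three times as much free zearalenone, roughly 80 μg/kg more, a difference far beyond the 10% scatter. The absolute values may run slightly low from incomplete extraction, but the comparison stands.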